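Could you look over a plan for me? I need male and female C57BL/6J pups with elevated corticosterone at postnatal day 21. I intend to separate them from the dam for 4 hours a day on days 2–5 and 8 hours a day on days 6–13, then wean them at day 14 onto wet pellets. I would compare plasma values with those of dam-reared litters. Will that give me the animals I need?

Day 21 corticosterone in this model depends on what the pups eat after weaning. On moistened complete chow, their hormone levels and weights will stay near those of your controls. Recovery gel alone raises the hormone and lowers weight.

Replace the pellets with reformulated DietGel Recovery from day 14, which works in both sexes. Supply one cup for up to four pups, or two for larger litters, renewed every two to three days. Set humane endpoints for underweight animals. Report the rise as diet-dependent, giving the product, formulation, ration, feeding dates and absence of chow.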